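Yeast in a chemostat divide at all hours, but the Wright–Fisher model advances them one whole generation at a time. It can still track a strongly favoured variant's rise, while overestimating how often the variant appears. That rate absorbs the timing errors, though which omitted process matters most is unknown.

Memory researchers face something similar when recalled dot positions drift toward parts of an image. Tell a model to find four attracting points and it will find four, misplacing them if necessary to cover more numerous regions. Each model accommodates an untested premise by bending its estimates.

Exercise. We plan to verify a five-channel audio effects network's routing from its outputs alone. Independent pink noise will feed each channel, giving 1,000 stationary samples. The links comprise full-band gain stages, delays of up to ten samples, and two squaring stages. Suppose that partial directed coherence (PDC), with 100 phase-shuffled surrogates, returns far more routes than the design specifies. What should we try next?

Solution. The untested premise, corresponding to stepwise generations or four points, is that each channel is a weighted sum of past values. The estimates available for bending are the route strengths. No weighted sum reproduces a square, so the fit probably enlists other channels in its place, and we could reject a correctly wired device.

Just a few nonlinear couplings can make PDC dense and spurious, including between linearly connected parts, without the surrogates exposing it. This has not been found consistently across labs, and the extra routes could be real, so test the explanation.

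Compute partial mutual information on mixed embedding (PMIME), which permits nonlinear dependence, with a maximum lag of at least ten. Then apply both measures to about 100 simulations of the intended design. If the analysis is at fault, PDC should invent routes there too, while PMIME should stay near the design. In that event, discard the whole PDC map. Revalidate if band-pass links are added, because PMIME can fail on frequency-specific coupling, and neither measure is dependable when that coupling is also nonlinear.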